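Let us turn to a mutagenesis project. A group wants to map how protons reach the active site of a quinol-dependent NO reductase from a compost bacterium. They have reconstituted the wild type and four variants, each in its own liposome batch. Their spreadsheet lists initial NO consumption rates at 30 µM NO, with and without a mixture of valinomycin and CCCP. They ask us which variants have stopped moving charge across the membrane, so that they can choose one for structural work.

Any shortlist will depend on the respiratory control ratio, the uncoupled rate divided by the coupled rate, and this spreadsheet cannot yet supply it. Valinomycin can inhibit the reductase directly. If it removes about a third of the activity, a variant with a true ratio of 1.5 looks electroneutral, and you solve the wrong structure. The CCCP in the mixture does nothing to lift that inhibition. We have little evidence on how general the effect is, so each protein needs checking.

Begin, therefore, in detergent, where gradients cannot develop. Assay every protein with solvent, each ionophore and the mixture, at working doses with the working donor. Calculate f, the rate with additive divided by the rate with solvent.

Next, pick a protonophore whose f is close to 1 throughout, starting with about 10 µM CCCP, and apply it by itself to fresh liposomes. Could we just divide the old ratios by f? That would only be approximate, because these compounds partition differently into micelles and bilayers.

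Third, collect separate coupled and uncoupled curves all the way to zero NO. Find the optimum, often near 5–10 µM, and take both slopes at one concentration there. Above about 20 µM, substrate inhibition can fall mainly on the uncoupled sample, giving us another way to misclassify a variant.

Fourth, rule out gradients made by the donor. Repeat with a different donor system, and confirm that a non-electrogenic cytochrome c-dependent reductase is not stimulated under the same conditions.

Fifth, remember that a leaky batch also lowers the ratio. Co-reconstitute an aa3-type oxidase in each preparation, and divide the NO ratio by the oxygen ratio to allow for batch quality.

Now shortlist the variants that remain below wild type, and measure their membrane potential directly. A mutation may simply have made a gradient-insensitive step rate-limiting, and these ratios alone cannot establish a proton pathway.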